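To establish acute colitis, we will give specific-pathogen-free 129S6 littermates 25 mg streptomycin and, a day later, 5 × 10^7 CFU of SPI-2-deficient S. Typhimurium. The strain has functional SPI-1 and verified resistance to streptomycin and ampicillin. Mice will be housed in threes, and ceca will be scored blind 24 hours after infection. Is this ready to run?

The obvious concern, that leftover antibiotic will kill the inoculum, is answered by the strain's resistance. Mine is that successful establishment is being taken as a promise of disease. Clearing competitors also selects the organisms left behind, and these can influence whether the host reacts.

After streptomycin, this kind of mutant can fill the gut yet cause hardly any inflammation by day one, functional SPI-1 notwithstanding. The microbiota is involved, though nobody knows the trigger. You risk spending the cohort on tissue with little to score.

Please substitute ampicillin, which yields on the order of a hundred times more day-one fecal lipocalin-2 in the few colonies examined. Give one oral gavage of 20 mg sodium salt in 50 µL sterile water, 24 hours before infection. Before committing all the animals, check in a small group for low starting lipocalin-2, followed at one day by about 10^9 CFU/g, lipocalin-2 comfortably over 200 ng/g, and histological colitis.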